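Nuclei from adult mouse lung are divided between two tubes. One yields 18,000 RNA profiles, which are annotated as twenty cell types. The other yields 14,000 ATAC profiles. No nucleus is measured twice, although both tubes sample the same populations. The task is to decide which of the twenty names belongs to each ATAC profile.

Each nucleus has a hidden state z, which we observe through either transcripts or open chromatin. Integration estimates it with two encoders, z = f(RNA) and z = g(ATAC). Labels transfer when f and g put the same type in the same place.

Now attach a linear classifier h and minimize:

L = L_original + λ × cross-entropy(h(f(RNA)), RNA label).

The new term contains no g. It can therefore fall while ATAC placement stays unchanged or worsens, for example if f stretches distinctions that chromatin barely shows. That mechanism is plausible but untested. In practice, the term usually fails to help, and it tends to reduce GLUE's accuracy even on shared types.

So set λ = 0, integrate the counts with peak–gene links, and label each ATAC nucleus by a vote of its 30 closest RNA nuclei.

The algebra does not forbid a gain, and scDML can benefit. To justify λ > 0, hold seeds and readout fixed, tune on some mice, and measure mean per-type recall on independently labeled ATAC nuclei from others. Require an improvement larger than the spread between runs.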